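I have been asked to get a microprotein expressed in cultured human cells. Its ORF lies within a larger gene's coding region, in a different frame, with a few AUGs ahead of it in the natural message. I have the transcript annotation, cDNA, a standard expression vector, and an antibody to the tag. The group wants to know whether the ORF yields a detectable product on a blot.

Ordinarily I would clone just the ORF and its Kozak context, assuming that shedding upstream AUGs can only help. The flaw is that I would also shed sequence that may help ribosomes recognize the start, sometimes by more than those AUGs cost. I could get abundant RNA and an empty lane simply because they scan on by.

I'll therefore build the short version alongside two that extend to the transcript's 5′ end, one untouched and one with its upstream AUGs mutated. The untouched one suits questions about regulation. The mutated one may give the most protein, since those AUGs still repress.

Where should I compare them? Lysate is tempting, but it could rank them backward, and mRNA transfection could narrow the gap. We will be using plasmids, so I'll measure protein and RNA after plasmid transfection. Lysate can supply my size marker, and a start-codon mutant will verify the band.

Support for this effect is limited, and my short clone may work perfectly well. Still, I won't report a negative until I have tried the long ones.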